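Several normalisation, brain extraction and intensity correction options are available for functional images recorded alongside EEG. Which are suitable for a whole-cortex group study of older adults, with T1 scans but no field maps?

I'd use fMRIPrep with its ANTs-based N4 intensity correction, brain extraction and nonlinear normalisation, and turn on fieldmap-less SyN distortion correction. Register the functional images to each T1 with boundary-based registration, then warp to MNI152NLin2009cAsym at 2 mm and smooth by about 6 mm. For a whole-cortex question, also request surface output, which handles widened sulci better.

Estimate the bias field on the functional reference image as well as the T1, since the cap and cables can add shading. This helps masking and registration but won't recover lost signal. If the T1 was acquired with the cap on, check that gel and electrodes haven't been included as brain. SynthStrip is a good replacement when masks fail, and is generally more robust than default BET.

If your lab uses SPM, unified segmentation followed by DARTEL or Shoot is a sound alternative, with a study-specific template being particularly useful for marked atrophy. Avoid affine-only normalisation, which copes poorly with enlarged ventricles.

Try five or six people first, including the most atrophied. Inspect orbitofrontal and temporal alignment with and without distortion correction, since it occasionally makes things worse, and confirm that the phase-encoding direction is recorded correctly. Finally, check the individual and group coverage masks, because one person's dropout can remove that cortex from everyone's analysis.

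SPM's default mask can exclude shaded cortex that still has usable signal. If so, lower the masking threshold and supply an explicit brain mask. Alternatively, multiply each person's normalised, smoothed volumes by the group mean image divided by their own, guarding against near-zero denominators, though this won't fix shading everyone shares. Refit and recheck coverage.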